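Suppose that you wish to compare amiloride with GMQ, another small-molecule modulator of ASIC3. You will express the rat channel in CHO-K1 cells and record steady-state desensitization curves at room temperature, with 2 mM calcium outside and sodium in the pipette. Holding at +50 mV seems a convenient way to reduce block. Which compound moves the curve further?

A ranking made at +50 mV shortchanges amiloride. Although gating effects are commonly expected to outlast depolarization, its acidic shift at 1 mM dwindles there to about 0.1 pH units, from roughly half a unit at −70 mV. That pattern cannot be presumed for GMQ, which needs its own test.

Record control and drug curves at both potentials, matching pipette solution and calcium. Condition for 20 seconds, checking longer exposures too, then test at pH 6 without drug and normalize to steps from pH 8. Rank the compounds separately at each voltage.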